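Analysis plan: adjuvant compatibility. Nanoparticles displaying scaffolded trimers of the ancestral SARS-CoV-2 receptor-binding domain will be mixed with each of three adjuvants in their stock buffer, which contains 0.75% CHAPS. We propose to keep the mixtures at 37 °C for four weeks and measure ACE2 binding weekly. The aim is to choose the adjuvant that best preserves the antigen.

Move the incubation to 25 °C. In this buffer, the particles begin losing receptor binding within a week at 35–40 °C without any adjuvant, which would muddy the ranking. At 22–27 °C, binding and size last four weeks. The published melting temperature of about 49 °C gives false comfort, because at least one such trimer melts near 37 °C in 0.75% CHAPS.

1. Melt one antigen batch with and without CHAPS in a single run, following tryptophan fluorescence from 20 to 95 °C. The detergent is only a possible cause of the gap, and laboratories report differing detergent effects.
2. Include each complete adjuvant mixture where its signal is readable. If any starts melting by 25 °C, lower the temperature for all arms.
3. Incubate the mixtures beside an adjuvant-free control.
4. Compare binding weekly with antigen stored at −70 °C. Sizing alone can miss damage for weeks.

If the adjuvant-free control declines, repeat at 2–8 °C. Otherwise, advance the adjuvant that retains the most binding at day 28.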